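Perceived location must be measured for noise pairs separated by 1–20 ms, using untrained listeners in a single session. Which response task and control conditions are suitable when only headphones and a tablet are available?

I would use a continuous lateralization task, in which listeners tap where they heard the sound on a line between the ears of a drawn head. It takes minutes to learn and suits headphone images, which usually lie inside the head. Ask for the strongest image, then "one sound or two?", because your delays span fusion and audible echoes.

Give the lead and lag opposite interaural time differences of 300 microseconds, and use delays of 1, 2, 4, 8, 14 and 20 ms. Ten repeats per delay and leading side make 120 trials. Present at about 65 dB SPL, with fresh broadband noise on each trial, copied within the pair. Keep duration fixed, since it changes how much the two noises overlap.

Interleave about 120 control trials:

- Single sounds at the left, center and right positions show each listener's bias and use of the scale.
- Simultaneous pairs provide a baseline with no lead, and should average near the center.
- Pairs with both sounds on the same side show whether adding a lag changes responses by itself.
- Pairs with an obvious separation, such as 100 ms for brief bursts, check use of the "two" response.
- If the noises overlap, independent pairs at two of your shorter delays show the effect of the onset and offset alone. With a copy, the overlap itself also favors the lead at short delays, so the difference estimates its contribution.

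Start with a left-right channel check and 20 practice trials using single sounds, requiring about 90% correct sides. Give no feedback on pairs. The session should take about 35 minutes with breaks.

Express responses relative to each person's single-sound positions, and inspect the distributions before averaging, since alternating left and right taps average to a false center. Analyze "one" and "two" trials separately as well.

A left-right choice is better for children or very short sessions, though it loses the extent of displacement. An adjustable acoustic pointer gives results in microseconds, but is much slower.

Use wired headphones, disable mono and spatial audio, and render each pair into one stereo file so that tablet timing cannot alter the delays.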